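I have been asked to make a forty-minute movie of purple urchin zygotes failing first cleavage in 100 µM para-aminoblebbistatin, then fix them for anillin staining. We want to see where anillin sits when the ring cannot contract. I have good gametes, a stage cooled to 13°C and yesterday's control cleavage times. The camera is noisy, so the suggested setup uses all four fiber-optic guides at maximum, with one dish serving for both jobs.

Those lamps could ruin both jobs. Despite the drug's photostable reputation, 5–7 minutes of such light can release the block without washout. I could end up filming complete divisions and staining contracting rings labeled as arrested.

I therefore need a culture that stays dark. I will vortex the drug into calcium-free seawater, treat about an hour before cleavage, and cover the dish with foil. Solvent-treated siblings will be my clock. Embryos for staining will go straight from that covered dish into fixative under dim light.

For the movie, I will try brief, dim, low-magnification brightfield exposures of a 250 µL sample, then discard it. Slight flattening and two nuclei would still fit an arrest.

The safe light dose is not established, and the evidence for release is only qualitative. I should first try several exposure times against treated siblings kept dark, checking that temperatures match. I will also stain for myosin, since broad bands of clusters would support arrest, whereas a concentrated ring in a furrow would suggest release.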